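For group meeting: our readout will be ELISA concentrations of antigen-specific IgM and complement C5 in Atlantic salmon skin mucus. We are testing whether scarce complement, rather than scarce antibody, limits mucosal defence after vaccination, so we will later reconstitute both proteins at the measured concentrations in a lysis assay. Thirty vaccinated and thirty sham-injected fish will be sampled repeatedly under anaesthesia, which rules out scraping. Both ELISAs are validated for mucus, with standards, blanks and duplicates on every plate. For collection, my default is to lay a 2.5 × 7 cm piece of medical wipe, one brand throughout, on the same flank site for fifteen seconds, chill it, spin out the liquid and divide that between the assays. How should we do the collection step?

The collection must preserve the actual concentrations of both proteins, because those values will become the recipe for the lysis assay. A fixed site, contact time and brand make sampling consistent, chilling limits proteolysis, and gentle blotting limits bleeding and damage between samplings. Carried-over water could dilute the sample, but it would dilute both proteins equally, and consistent draining keeps that small.

The wipe itself is less neutral. A small volume meets a large fibre surface, and only what spins out is measured. Protein can adsorb to the fibres or stay behind in the trapped mucin gel. IgM and C5 differ in size, charge and association with mucus, so there is no basis for assuming equal recovery, and a dilute protein can lose a large fraction to a fixed number of binding sites.

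The existing controls do not address this. ELISA standards and blanks enter after collection, while using one brand simply makes any bias reproducible. A constant proportional loss might cancel between vaccinated and sham fish, but it would not cancel between proteins. If, for illustration, 80% of the IgM and 20% of the C5 were recovered, complement would appear four times scarcer relative to antibody than it is. Reconstitution would then reproduce the artefact and appear to confirm the hypothesis.

Recovery is unmeasured, but it can be tested without scraping the study fish. Mucus gently aspirated from a few spare vaccinated fish can be pooled and split, with one portion assayed directly and the other passed through the wipe at a realistic volume, with identical chilling and spinning. Comparing native IgM and C5, at a few dilutions spanning the expected range, reveals the loss of each.

That paired recovery test should come before the study sampling. The wipe should be adopted only if both proteins are recovered well and to a similar extent; otherwise, collection should be by gentle aspiration from the same flank site into low-binding tubes.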